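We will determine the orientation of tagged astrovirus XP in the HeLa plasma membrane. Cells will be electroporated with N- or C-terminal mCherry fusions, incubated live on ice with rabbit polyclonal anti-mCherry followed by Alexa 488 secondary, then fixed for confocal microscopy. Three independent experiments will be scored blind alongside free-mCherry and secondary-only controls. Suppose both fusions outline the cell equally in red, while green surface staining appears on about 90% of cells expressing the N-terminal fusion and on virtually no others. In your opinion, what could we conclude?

Let's follow a cell through this. It is electroporated, reseals within minutes, and spends hours making the fusion. We then put it on ice, where endocytosis essentially stops while the membrane remains a barrier to antibodies. Fixation comes after both antibodies, so any holes it creates arrive too late to matter much.

Could damaged cells nevertheless admit antibody, especially if XP makes membranes leaky? To explain our result, about 90% of the N-terminal cells would need holes large enough for IgG, while virtually none of the C-terminal or free-mCherry cells had them. Ion-sized pores would not suffice, and large holes should give internal staining too. A green surface rim on just one construct makes that unlikely.

Could the C-terminal fusion be negative because it never arrives, or because its tag is hidden? Its equally strong red outline argues against failed delivery, although confocal imaging cannot strictly separate the plasma membrane from material just beneath it. A polyclonal antibody recognizes several sites on mCherry, so almost complete masking outside the cell is improbable. The tag could in principle alter insertion, but our two fusions give complementary results that fit one orientation.

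We can therefore conclude that tagged XP reaches the HeLa plasma membrane with its N-terminus outside and, by reasonable inference, its C-terminus in the cytoplasm. That implies an odd number of membrane crossings, most simply one.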